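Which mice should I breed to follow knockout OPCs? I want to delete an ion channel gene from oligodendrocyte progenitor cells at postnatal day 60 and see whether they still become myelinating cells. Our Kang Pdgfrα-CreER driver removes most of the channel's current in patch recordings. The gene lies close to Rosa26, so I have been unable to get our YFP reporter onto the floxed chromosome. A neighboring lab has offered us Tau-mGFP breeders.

The usual choice would be your strongest driver plus the new reporter, but Kang with Tau-mGFP can blanket the brain in GFP, making cells uncountable early or late, even after one tamoxifen dose. Support for this is narrow, so pilot whatever you breed.

1. Obtain Rivers Pdgfrα-CreERT2, a different line despite its name, and cross that to Tau-mGFP.
2. Require resolvable cells on GFP and PDGFRα staining at days 7 and 30, with vehicle and Cre-negative controls.
3. Check that both genotypes have equal fractions of labeled OPCs. Then compare OPCs, premyelinating cells and internode-bearing cells.
4. Estimate the deleted fraction as (mean current reduction with Rivers ÷ mean reduction with Kang) × Kang's deleted fraction. Expect around half, which can mask a phenotype.
5. Confirm the outcome, particularly a negative one, in Kang mice without the reporter. Give EdU at 0.2 mg/mL in water for about 24 days from day 7, check for near-complete OPC labeling, and compare EdU-positive, CC1-positive cell densities. Measure OPC density and survival with Kang as well.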